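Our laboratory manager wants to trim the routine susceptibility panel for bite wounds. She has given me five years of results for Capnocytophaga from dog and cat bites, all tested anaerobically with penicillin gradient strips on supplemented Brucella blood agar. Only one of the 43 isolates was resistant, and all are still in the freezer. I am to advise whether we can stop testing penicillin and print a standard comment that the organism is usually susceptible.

That comment would rest on 42 susceptible readings that nobody has verified. Strips tend to read penicillin MICs low in these organisms and might hide half the resistance or more, although the evidence for that size is thin. Rechecking the lone resistant isolate cannot uncover any misses. I will revive the other 42 as well, run agar dilution with the same breakpoint, and base my advice on that rate. Meanwhile, I will tell her that one in 43 is probably an underestimate and cannot yet justify the comment.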